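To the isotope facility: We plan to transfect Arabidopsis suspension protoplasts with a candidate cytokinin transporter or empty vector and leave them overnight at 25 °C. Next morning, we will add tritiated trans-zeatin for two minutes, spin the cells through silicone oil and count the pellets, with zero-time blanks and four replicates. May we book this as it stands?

Reply: A long rest ahead of a short treatment can be troublesome if the measured substance builds up meanwhile and covers the change. That is the likely reason why live ARR5 luciferase assays in these cells lose most induction overnight. They are instead read from about six hours, with ARR2 added to boost an otherwise weak response.

Such masking needs a source of signal during the rest, and yours has none. Cells cannot make tritium, and they first meet it when your two minutes begin.

Please go ahead with the overnight incubation and the plasmids you listed. Subtract the zero-time counts, normalise to cell number, and compare transporter with vector as usual.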